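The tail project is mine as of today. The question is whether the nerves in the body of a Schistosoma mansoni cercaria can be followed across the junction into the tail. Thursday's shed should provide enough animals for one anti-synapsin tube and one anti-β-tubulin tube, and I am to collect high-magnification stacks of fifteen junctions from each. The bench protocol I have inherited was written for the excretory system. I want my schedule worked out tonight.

A gap in labeling will look like a gap in the nerve, so I cannot afford a preparation that hides nerves. The excretory protocol includes Proteinase K treatment, which does just that. It reduces synapsin staining, and it often leaves no neural tubulin signal at all. Meanwhile the protonephridia keep their tubulin label, which could persuade me that all was well. The treatment comes out of both tubes.

I need to divide the shed while the animals are alive, since the fixation times differ.

The tubulin tube gets the customary 20–25 minutes in formaldehyde. It then goes on to staining without the digest, the SDS that accompanies it, or the post-fix.

The synapsin tube takes longer.

1. At nine, I bring the animals to 4% formaldehyde in artificial pond water and leave them for 2 hours.
2. At eleven, I move them into PBS with 1% SDS for 20 minutes. They receive no enzyme and no second fixation.
3. I rinse, block and add the monoclonal against Drosophila synapsin.
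4. Once the primary incubation and washes are finished, I add peroxidase-conjugated secondary, diluted 1:100, for 2 hours at room temperature.
5. I wash for another 2 hours, then develop with fluorescein tyramide diluted 1:50. Its signal-to-noise is better than I would get with our Alexa Fluor secondaries.

Before judging any junction, I will look for the cephalic neuropil, cords and commissures, which this recipe should reveal.

Could I simply leave the enzyme out of the old buffer? Perhaps, since digested epitopes are the likeliest explanation. But that explanation is unconfirmed, and if the SDS or post-fix is at fault I would waste the shed. The longer synapsin recipe may not be the best possible one, but it works whichever step is to blame. On Thursday I will run two tubes with two fixation times and digest neither.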